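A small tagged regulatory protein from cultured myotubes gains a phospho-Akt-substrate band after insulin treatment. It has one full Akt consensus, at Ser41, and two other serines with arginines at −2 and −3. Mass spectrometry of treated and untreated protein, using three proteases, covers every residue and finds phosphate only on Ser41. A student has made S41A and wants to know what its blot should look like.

Start with what makes a band. Antibody binds to phosphorylated sites, and every site on one protein runs at essentially the same position. Within the linear range, the signal per unit of recovered protein is approximately

S = b + a₁p₁ + a₂p₂ + …,

where b is background, each p is the fraction of molecules phosphorylated at a site, and each a describes how well the antibody detects it. Subtracting the untreated value removes constant background:

ΔS = a₁Δp₁ + a₂Δp₂ + ….

An alanine substitution deletes one term, assuming it leaves the others alone. Akt-substrate antibodies can recognize sites without a −5 arginine, so a partial match need not have a = 0. When a stimulus phosphorylates several basic sites, terms therefore remain after one substitution, and combined mutations are needed to clear the band.

Each term also requires phosphate, however. Here the mapping covers the whole protein and finds it only on Ser41. The other two serines were observed and were unmodified, so their terms are effectively zero whatever the antibody could tolerate. The sum reduces to

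ΔS = a₄₁Δp₄₁.

The ordinary prediction follows: S41A should abolish the induced band. The single mutant is the right experiment.

1. Express wild type and S41A in parallel, and treat each with insulin or vehicle.
2. Recover the protein and measure phospho-signal and total protein on unsaturated blots.
3. Divide the first by the second to obtain S, checking that the mutant was recovered well enough for a band to be visible.
4. Calculate ΔS for S41A divided by ΔS for wild type. Expect a value near zero across independent repeats.

That outcome, together with the mapping, assigns the band to Ser41. Nothing in the equations identifies the enzyme, so any claim about Akt needs its own inhibitor or knockout test, with a known Akt substrate as a control.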